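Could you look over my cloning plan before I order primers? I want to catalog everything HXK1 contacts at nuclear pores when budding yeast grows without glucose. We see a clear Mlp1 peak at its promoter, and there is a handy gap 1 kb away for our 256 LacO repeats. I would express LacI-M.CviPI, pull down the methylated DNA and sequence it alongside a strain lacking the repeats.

Most people would tag as near the promoter as possible, but that close to a pore anchor you could miss most distant partners, probably because tethered DNA barely moves. Local methylation would still look excellent.

Design your primers for a site 7–9 kb from that peak, checking that no other Mlp1 peak lies closer on either side. Expect severalfold more distant contacts, possibly over tenfold. Report the spacing with your count. That window is only a working guide, so try a second offset site if your catalog comes back short.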